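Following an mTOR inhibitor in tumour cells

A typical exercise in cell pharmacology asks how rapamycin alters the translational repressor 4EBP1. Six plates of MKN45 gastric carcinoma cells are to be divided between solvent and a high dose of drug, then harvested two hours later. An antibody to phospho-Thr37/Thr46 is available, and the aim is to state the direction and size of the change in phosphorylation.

The change has two directions. In these cells the treatment increases singly phosphorylated 4EBP1 and decreases the doubly phosphorylated form. Because the antibody binds both, a blot reports only their pooled signal.

Instead, mix equal protein from heavy-isotope-labelled treated cells and light controls, digest with trypsin, and capture the peptides with that antibody. Mass spectrometry separates the forms by about 80 Da, and each heavy/light ratio gives one form's response. Report both ratios, and judge drug action from blots of 4EBP1 pSer65/pThr70 and RPS6 pSer235/pSer236 against their totals.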